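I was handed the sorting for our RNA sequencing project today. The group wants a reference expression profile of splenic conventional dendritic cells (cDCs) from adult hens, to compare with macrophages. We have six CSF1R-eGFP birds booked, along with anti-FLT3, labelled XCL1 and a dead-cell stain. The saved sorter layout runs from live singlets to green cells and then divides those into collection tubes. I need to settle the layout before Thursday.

The profile is supposed to represent all cDCs, so I need to ask which ones would never reach the tube. The reporter does not faithfully follow CSF1R protein. Around one cDC in five has little or no eGFP while carrying just as much surface receptor. The saved layout would discard those cells, and no later analysis could recover their RNA. They match on the surface markers checked, but I cannot assume that about every transcript.

I will attach the cDC gate directly to live singlets and collect the FLT3-high cells that bind XCL1, meaning that they carry XCR1. A fluorescence-minus-one tube will set the XCR1 boundary, and the bottom of the bright cluster will set FLT3. Everything inside goes into one tube per hen.

Only then will I record the eGFP split, against non-transgenic cells. The one-in-five estimate is thinly supported and may not hold in adults, so each hen gets her own measurement. If I see no dark minority, I will look for a leftover eGFP gate or acquisition threshold before collecting.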